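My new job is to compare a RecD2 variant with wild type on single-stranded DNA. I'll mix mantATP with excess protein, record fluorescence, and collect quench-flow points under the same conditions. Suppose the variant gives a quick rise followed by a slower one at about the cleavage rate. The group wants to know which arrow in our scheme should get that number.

The customary move is to call the slow rise cleavage because the rates agree, but fast cleavage behind a slow earlier step would agree just as well. In wild-type RecD2 the rise reports a step between binding and cleavage. I need to establish its position for this variant.

My key experiment is therefore mantATPγS. It keeps the fluorophore the same while suppressing chemistry. Changing the label too would spoil the test, since one label can miss a phase that another shows. I'll quench samples across the recording window to verify that hydrolysis is negligible.

I also need the slow rate to hold steady as I vary protein concentration, and the phase to remain with single-isomer 3′-mant-2′-deoxyATP. I'll time phosphate release with a biosensor alongside the quench-flow.

These will be mantATP numbers, as mant roughly halves RecD2's turnover. Saying that the step limits cleavage would remain an inference from similar rates.

If the rise passes those checks and survives with mantATPγS, it gets its own arrow before cleavage. If it vanishes, I'll leave its position open.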